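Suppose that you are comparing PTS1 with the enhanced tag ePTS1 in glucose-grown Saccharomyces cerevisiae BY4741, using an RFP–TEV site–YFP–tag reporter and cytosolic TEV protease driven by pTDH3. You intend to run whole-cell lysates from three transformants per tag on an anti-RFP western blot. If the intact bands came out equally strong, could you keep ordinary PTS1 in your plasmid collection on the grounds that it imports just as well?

Problem: Matching bands do not establish equal import. In this system, these tags blot alike even though ePTS1 concentrates RFP in peroxisomes about ten times more strongly at high protease.

Possible cause: The protease may enter with its substrate and continue cutting, or the blot may just lack sensitivity.

Remedy: Put both pTDH3 strains, live, under a confocal microscope. Measure average RFP brightness inside peroxisomes and divide by the cytosolic average. Reserve the blot for verifying cleavage, and build your plasmids with the higher-scoring tag, which you should expect to be ePTS1.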